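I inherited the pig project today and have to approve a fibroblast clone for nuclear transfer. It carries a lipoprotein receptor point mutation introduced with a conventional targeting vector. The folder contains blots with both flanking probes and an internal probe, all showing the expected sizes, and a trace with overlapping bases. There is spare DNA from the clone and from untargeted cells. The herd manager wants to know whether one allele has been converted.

What else could produce this folder? Suppose recombination left the mutant and original versions in tandem, within a repeat longer than any fragment we probed. I would see a targeted band, a normal band and two bases. The untouched homologue supplies the normal signals anyway, so nothing would look odd.

Breeding to homozygosity would expose that, because a true replacement loses the normal band. In pigs, though, I would wait years. I need quantities now.

I'll blot both DNAs in replicate, keep the exposure unsaturated, and correct each lane with a probe for an unlinked locus. Then I'll divide the clone's corrected normal-band signal by that of the untargeted cells. About 0.5 means one normal copy remains, as intended. About 1.0 means two remain alongside the mutant. If the blot is noisy, I'll use digital PCR to distinguish two total copies from three.

I don't know how common these duplications are, but I can test this clone cheaply. Half strength gets my approval. Full strength puts the transfer on hold and sends the DNA for genome sequencing.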